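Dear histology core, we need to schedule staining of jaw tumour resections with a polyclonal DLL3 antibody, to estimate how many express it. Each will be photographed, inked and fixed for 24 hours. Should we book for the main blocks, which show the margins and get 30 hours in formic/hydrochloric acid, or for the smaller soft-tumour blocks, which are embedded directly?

One route adds a drastic treatment before detection. That can distort a stain upwards as well as downwards, so even a clear positive needs justification. Your main blocks might give you spurious expressers along with missed ones.

With another DLL3 antibody, SP347, this length of exposure can make negative cells membrane-positive and diminish the true granular cytoplasmic signal. The cause is unknown, so for your polyclonal it is only a suspicion.

Please book for the soft-tumour blocks. If you need the main ones too, send replicate negative, low and higher-expressing material for the full 30 hours, with formalin-only counterparts. A sound process should leave negatives unstained and preserve weak staining, pattern and scores. Until that is shown, record membranous-only staining in the main blocks as indeterminate and take each case's status from its soft tumour.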